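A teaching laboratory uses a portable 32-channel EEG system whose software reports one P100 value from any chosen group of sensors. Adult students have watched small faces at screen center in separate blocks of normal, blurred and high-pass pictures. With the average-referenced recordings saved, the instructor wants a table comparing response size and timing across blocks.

A sensor group's waveform is the mean of its channels. If three channels contribute −a and two contribute +b, the result is (2b − 3a)/5, which can vanish despite a clear lateral P100.

Small, central high-pass faces can create this arrangement on any EEG system. O1, Oz and O2 may all turn negative, probably through an overlapping response to fine detail. Merging blocks can bury that sign change under two positive responses.

It follows that every block should be read at PO7 and PO8 individually. Not every laboratory finds the reversal, so first view all five channels and the 100 ms scalp map block by block. Admit only channels with a positive peak throughout.

Software also finds only what its search range contains. High-pass peaks are variously reported as earlier, later, weaker or stronger, so presume nothing. Stretch a shared 60 to 140 ms range until it comfortably encloses every block's peak.

Tabulate the height and time of each student's highest local maximum, checking that it precedes the N170. Flag missing peaks, widen the range for everyone if picks hug its limits, and compare picture type and hemisphere within students.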